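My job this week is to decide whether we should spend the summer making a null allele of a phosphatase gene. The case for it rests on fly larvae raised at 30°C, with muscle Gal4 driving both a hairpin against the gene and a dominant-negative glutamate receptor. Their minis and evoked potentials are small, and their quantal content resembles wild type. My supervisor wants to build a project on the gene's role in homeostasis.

I can't recommend that investment yet. Heat plus impaired receptors can abolish compensation without any knockdown. Wild type is also the wrong baseline, because the driver alone can lower quantal size and raise release.

I'll repeat at 25°C, confirm knockdown, and include driver controls carrying a neutral hairpin, with and without the dominant-negative receptor. Relative to the driver control with normal receptors, halved minis should double quantal content (mean evoked over mean mini amplitude). We should make the allele if comparably impaired controls compensate and the knockdown still fails.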